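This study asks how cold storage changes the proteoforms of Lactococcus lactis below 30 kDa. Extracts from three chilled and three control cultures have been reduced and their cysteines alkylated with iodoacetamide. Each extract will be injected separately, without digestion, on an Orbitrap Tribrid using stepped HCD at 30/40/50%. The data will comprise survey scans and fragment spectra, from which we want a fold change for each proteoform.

**Acquisition.** We will retain one stepped HCD scan per precursor. A dedicated 80% HCD scan alongside 25% CID is warranted when intact proteoforms carry iodoTMT, whose reporters emerge poorly under sequencing conditions. Our cysteines are capped with iodoacetamide, and abundance comes from survey scans. Fragmentation only has to identify each species, so a second scan would cost time without adding quantitative information. Injection order will be randomized.

**Processing.** We will deconvolve the spectra, search with carbamidomethylated cysteine, and accept identifications at a 1% false discovery rate. Features will be aligned by mass and retention time, and their peak areas summed across charge states. Proteoforms will be eligible whether or not they contain cysteine.

**Statistics.** Areas will be log-transformed and median-normalized. Chilled and control cultures will be compared by moderated t-tests with Benjamini-Hochberg correction. Species detected in only one condition will be listed separately.

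**Quality control.** Repeated injections of a pooled extract will track signal drift and technical variation.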